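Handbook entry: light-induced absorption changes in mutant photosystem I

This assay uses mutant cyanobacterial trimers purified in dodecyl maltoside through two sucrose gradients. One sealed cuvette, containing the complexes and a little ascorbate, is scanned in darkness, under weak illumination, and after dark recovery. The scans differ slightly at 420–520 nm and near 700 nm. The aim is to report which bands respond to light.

Direct subtraction is appropriate here. When separately purified mutant and wild-type samples are compared, unequal carryover of loose carotenoid can imitate a pigment change at 350–520 nm, and both need another gentle gradient to see what persists. Here every scan comes from the same sealed cuvette. Any loose carotenoid is present in the same amount throughout, so no extra gradient is needed.

1. Leave the cuvette in place and keep the instrument settings fixed, because small baseline shifts can rival the signal.
2. Check with a buffer blank that the illumination does not leak into the detector, since stray light distorts absorbance.
3. Calculate ΔA(λ) = A(light) − A(dark) without rescaling either scan. Concentration and path length are identical, so all unchanging absorption cancels.
4. Subtract the first dark scan from the recovery scan. A flat result shows that drift and permanent bleaching are negligible.
5. Average several cycles to reduce noise, and report reversible features above that noise as responses to light, including those at 420–520 nm.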